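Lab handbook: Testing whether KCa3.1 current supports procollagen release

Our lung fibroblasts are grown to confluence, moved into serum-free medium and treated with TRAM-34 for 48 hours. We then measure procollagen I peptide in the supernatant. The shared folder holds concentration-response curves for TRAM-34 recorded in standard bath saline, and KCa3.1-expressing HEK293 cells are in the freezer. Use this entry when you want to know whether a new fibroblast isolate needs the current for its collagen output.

1. **Treat the saline curve as a starting point.** Some blockers become much weaker after only minutes in medium, including serum-free medium. Copying the bath dose can leave the current running and make it appear irrelevant.

2. **Make a series at 1, 3, 10 and 30 times the bath dose.** These are values to test. Little evidence exists on how the loss varies among drugs and media, so there is no standard multiplier.

3. **Prepare the series three ways.** Use fresh saline, assay medium warmed to 37°C for 15 minutes, and assay medium kept on fibroblasts for 48 hours. Carry vehicle controls alongside, since medium alone may alter the current. The 48-hour set matters most, because it shows whether the drug lasts through the experiment.

4. **Apply the solutions to voltage-clamped KCa3.1-expressing cells.** Keep pipette calcium constant so that channel activation is comparable. Work out percentage block as 100 × (1 − current in drug / current in matching vehicle). This tells you what each solution actually does to the channel.

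5. **Compare the sets.** Weakening by 15 minutes points to a fast effect of the medium. Additional weakening by 48 hours points to breakdown or depletion. You can choose a dose without settling the mechanism.

6. **Dose the fibroblasts up to a concentration that still blocks strongly at 48 hours.** Include lower concentrations so that you can see whether procollagen tracks block. If the bath dose holds up, go no higher, as extra drug invites side effects.

7. **Control for those side effects.** Express release per cell, try a second KCa3.1 blocker, and measure an unrelated secreted protein. Give all doses, including the largest, to a line that has related channels but lacks KCa3.1. A response there signals action on something else.

8. **Record the measured block beside every negative result.** Without strong block in incubated medium, write "inconclusive". Underdosed wells can agree with each other perfectly.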